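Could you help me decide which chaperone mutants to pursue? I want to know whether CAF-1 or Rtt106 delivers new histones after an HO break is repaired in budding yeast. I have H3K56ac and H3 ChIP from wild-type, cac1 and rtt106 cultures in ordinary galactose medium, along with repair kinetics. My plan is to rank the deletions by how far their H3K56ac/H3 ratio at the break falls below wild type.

Hold off on ranking, because even wild type will probably show no rise to lose. Despite checkpoint signaling, sirtuins seem to erase H3K56ac soon after delivery, so normal and defective strains can look alike. Repeat each strain with and without 25 mM nicotinamide to inhibit them, starting before reassembly and continuing throughout. The rise is transient, so cluster harvests around each strain's own repair time. Support for this approach is limited, so first confirm that treated wild type gains H3K56ac/H3 at the break beyond any change at an uncut locus. Then compare the treated peaks alongside total H3 recovery.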